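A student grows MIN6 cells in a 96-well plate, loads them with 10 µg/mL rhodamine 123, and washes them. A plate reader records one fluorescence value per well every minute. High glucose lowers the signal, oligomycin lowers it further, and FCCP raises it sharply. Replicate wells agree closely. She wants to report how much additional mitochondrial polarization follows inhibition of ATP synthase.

**1. Does the second fall establish hyperpolarization?**

No. The reader sums mitochondrial and cytosolic light, and the usual interpretation requires quenching to keep the mitochondrial share steady. Oligomycin can dim that share. Because it is at least tenfold larger, a 5% loss can resemble a halving of cytosolic dye.

**2. Can replicates, FCCP or normalization rescue the result?**

They cannot. The dimming can recur in every well, coexist with a normal FCCP response, and survive rescaling. Since the plate data contain no resolved nuclei, she should leave the oligomycin step uninterpreted.

**3. Which measurement would settle it?**

She should repeat the additions on a microscope that resolves mitochondria. After spatially high-pass filtering the images, she should make a maximum projection over time and outline nuclear areas that mitochondria never visit. Those areas, measured in unfiltered, background-subtracted frames and divided by baseline, report cytosolic dye. A nuclear fall supports hyperpolarization semiquantitatively, provided FCCP produces a rise. Flat nuclei alongside falling whole-cell and filtered mitochondrial signals reveal the artifact.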